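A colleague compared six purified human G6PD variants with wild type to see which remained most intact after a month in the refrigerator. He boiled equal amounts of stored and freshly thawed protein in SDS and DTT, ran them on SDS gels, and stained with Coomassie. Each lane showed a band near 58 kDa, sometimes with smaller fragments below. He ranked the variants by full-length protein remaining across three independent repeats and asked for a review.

A hurried review might reject this ranking for ignoring slow G6PD dimers, and that would be a mistake. That concern arises when unboiled samples enter an SDS gel without detergent or reductant in the loading buffer. Functional enzyme then mostly dissociates, while severe variants with impaired structural NADP+ binding can persist as a slower dimer, so each dimer band needs its own lane fraction. Even there, results vary among labs, and you should check the pattern with wild type and K403Q.

These samples were boiled in SDS and DTT. Normal and distorted dimers both come apart under that treatment, so the 58 kDa band simply reports full-length polypeptide.

His ordinary analysis is appropriate. Subtract background, confirm that staining is within the linear range, and divide each stored sample's full-length signal by that of its freshly thawed partner on the same gel. Average the repeats and compare with wild type by one-way ANOVA and Dunnett's test. Higher ratios mean that more protein remained intact, and the ranking can be reported on that basis.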